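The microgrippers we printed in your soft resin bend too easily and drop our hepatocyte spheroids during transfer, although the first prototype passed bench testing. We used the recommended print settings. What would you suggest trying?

Try thickening the fingers by about 30% in the bending direction, or shortening them by 20%. Either roughly doubles their stiffness. Cupped tips also help, because they hold a spheroid with less squeezing.

There are three likely causes:

- The resin may be softer in warm medium than in a dry bench test. Compare one gripper's bending under the same load when dry and after an overnight soak at 37°C. If it softens, size the fingers for that condition.
- The later prints may be less cured or thinner than the prototype, even at the recommended settings. Compare them dry, and check resin age, print orientation, washing time and sterilisation. If they are softer, use fresh resin and try 10–20% more exposure or a longer post-cure.
- Transfer may load them more than your test did. If spheroids drop as they leave the liquid, surface tension is the cause, so keep them submerged or move them in a small carrier well.

For the next run, print the current design alongside versions 20%, 40% and 60% thicker. Test them sterilised and soaked, then choose the thinnest that closes fully and holds without harming viability. If none works, move to a stiffer cytocompatible resin with thin hinges. A BSA-coated wide-bore pipette tip will keep transfers going meanwhile.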